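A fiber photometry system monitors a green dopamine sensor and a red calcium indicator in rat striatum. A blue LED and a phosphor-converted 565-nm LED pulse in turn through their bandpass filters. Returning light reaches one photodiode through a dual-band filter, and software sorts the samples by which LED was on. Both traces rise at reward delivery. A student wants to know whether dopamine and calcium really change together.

**What besides calcium could move the red trace?**
The 565-nm LED also emits near 425 nm. If the excitation optics transmit this, it excites the dopamine sensor, whose green fluorescence gets counted as red.

**Would subtracting red from green solve this?**
No. That leaves the red trace contaminated and removes real green signal. First add a 450-nm longpass after the 565-nm LED.

**How can the student tell whether the recordings were affected?**
The leak's size is uncertain, so measure a green-only sample with and without the longpass. A drop exceeding ordinary transmission loss means the recordings need repeating.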